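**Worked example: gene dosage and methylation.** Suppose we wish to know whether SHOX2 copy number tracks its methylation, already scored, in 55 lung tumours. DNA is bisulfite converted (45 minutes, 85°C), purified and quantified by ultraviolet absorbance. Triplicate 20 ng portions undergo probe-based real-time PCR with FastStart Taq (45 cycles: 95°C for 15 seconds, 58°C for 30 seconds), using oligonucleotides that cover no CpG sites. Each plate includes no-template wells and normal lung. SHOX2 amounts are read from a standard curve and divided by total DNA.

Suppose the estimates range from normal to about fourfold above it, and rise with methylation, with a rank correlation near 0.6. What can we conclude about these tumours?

Bisulfite leaves methylated templates richer in cytosine, so it is worth asking whether they simply amplify better. Your primers and probe cover no CpGs, however, so they bind both versions equally, leaving only differences within the intervening sequence. A fourfold artefact needs a two-cycle lead, or roughly 5% more amplification in every one of thirty cycles. That is unlikely in a typical short real-time amplicon, and such bias more often favours the unmethylated version, which melts more easily. FastStart Taq also reads through uracil, so converted templates will not stall it.

Hot bisulfite also fragments DNA, and absorbance counts damaged fragments and residual RNA that cannot amplify. You measure after conversion and purification, so bulk losses are already accounted for, and the normal lung undergoes the same treatment. The remaining variation could add scatter, but to create your result it would have to be severalfold and track SHOX2 methylation. Nothing here suggests that.

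Finally, samples containing more tumour cells could score higher on both measures. That may strengthen the correlation, but admixed normal cells only pull dosage towards normal and cannot create a gain.

You can reasonably conclude that some of these tumours have gained SHOX2 copies, up to about fourfold per unit of DNA, and that samples with higher dosage tend to be more methylated. The association is moderately strong. It does not show that either change causes the other, or distinguish focal amplification from broader gain of chromosome 3q.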